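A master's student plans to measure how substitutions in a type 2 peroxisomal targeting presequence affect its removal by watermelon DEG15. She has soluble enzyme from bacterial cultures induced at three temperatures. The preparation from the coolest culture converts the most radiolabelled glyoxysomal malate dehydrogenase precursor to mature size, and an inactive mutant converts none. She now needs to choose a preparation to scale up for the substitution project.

Question 1. What is the usual way to choose, and what is wrong with it?

Most people would take the preparation that makes the most mature malate dehydrogenase. However, this junction is so vulnerable that unrelated proteases cut it correctly, as does DEG15 in its general protease mode. Her best preparation could have no specific activity, and her project would then describe ordinary protease sensitivity. The mutant identifies DEG15 as the cutter without establishing specificity.

Question 2. How should she qualify a preparation?

She should let thiolase and glyoxysomal citrate synthase decide.

1. Translate both precursors with radiolabel, keeping malate dehydrogenase only as a check for proteolysis. Spin out aggregates at 50,000 × g for 20 minutes.
2. Purify enzyme freshly and inspect it on a gel, since it degrades even overnight at 4°C.
3. Combine 10 µL of enzyme with 10 µL of substrate, with either 2 mM calcium plus calmodulin or 2.5 mM EDTA/EGTA. Incubate at 30°C for three hours and overnight.
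4. Run buffer-only and inactive-enzyme controls beside mature size markers. The assay still needs validation, so use plant-derived dimer, if obtainable, to confirm cleavability and set thresholds.
5. Separately incubate enzyme with 0.13% β-casein at 30°C, sampling at 0, 4 and 24 hours. Digestion reveals general protease activity.

A preparation qualifies only when both deciding precursors give discrete mature-sized products missing from the negative controls. Weaker processing with chelators adds support.

Question 3. What if all three preparations cut only malate dehydrogenase?

She should scale up none of them. Soluble bacterial DEG15 may lack specific activity, possibly through incomplete folding, and she cannot count on calcium and calmodulin to restore it. Evidence is limited to one expression system, so another source might work. She should hold it to the same two-substrate requirement before testing any substitutions.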